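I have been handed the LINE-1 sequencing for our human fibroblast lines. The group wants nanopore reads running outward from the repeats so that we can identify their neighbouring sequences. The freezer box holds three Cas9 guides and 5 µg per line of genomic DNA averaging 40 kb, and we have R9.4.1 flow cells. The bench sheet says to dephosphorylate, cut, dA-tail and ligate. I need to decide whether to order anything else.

Would I need terminal transferase and ddGTP? That blocking step matters for amplified cDNA, where short molecules present so many 3′ hydroxyls that adapters apparently attach despite dephosphorylation and crowd the pores. But my samples are 40 kb genomic DNA. Their ends come to about 3 × 5 ÷ 40, or 0.4 pmol, against 10 pmol for the same mass at 1.5 kb. This is the material that phosphatase treatment was meant for. I will order nothing extra, follow the bench sheet and glance at the pore states as usual.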